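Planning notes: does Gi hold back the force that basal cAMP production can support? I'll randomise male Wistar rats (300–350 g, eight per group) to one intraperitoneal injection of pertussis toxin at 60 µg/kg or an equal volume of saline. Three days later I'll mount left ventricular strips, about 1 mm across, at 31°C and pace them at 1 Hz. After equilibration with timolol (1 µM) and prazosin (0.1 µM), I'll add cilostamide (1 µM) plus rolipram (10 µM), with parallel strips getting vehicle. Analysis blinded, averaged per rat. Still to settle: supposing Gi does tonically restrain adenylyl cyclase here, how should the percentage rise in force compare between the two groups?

Let's start with what force responds to: cAMP, through PKA and calcium handling. With timolol and prazosin blocking released noradrenaline, cAMP reflects basal synthesis against breakdown. PDE3 and PDE4 do most of the breakdown in rat ventricle, so inhibiting both lets us see differences in synthesis. If Gi exerted no restraint, we would expect similar rises in both groups after subtracting vehicle drift.

Could we lose the signal because toxin raises the starting force, enlarging our denominator and using up reserve? Baseline would have to move a substantial way towards maximum. With the phosphodiesterases still active, extra basal cAMP should mostly be degraded, so that is unlikely. Nor should controls hit the ceiling, since cyclase turnover under beta-blockade is low. Recording absolute force and a final high-calcium maximum lets us check both, and shows whether weak strips from unwell rats inflate the percentages.

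Could Gi survive the treatment? Three days at this dose should disable a substantial fraction, and partial inactivation would shrink the difference without reversing it. We can confirm it in spare strips by showing that carbachol has largely lost its ability to oppose a forskolin response.

So we expect a larger percentage rise in the pertussis toxin group, with a small or modest rise in saline controls and little change in vehicle strips. That would support tonic Gi restraint of cAMP-supported force, although it would not distinguish receptor-independent Gi activity from tone supplied by, say, adenosine receptors.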